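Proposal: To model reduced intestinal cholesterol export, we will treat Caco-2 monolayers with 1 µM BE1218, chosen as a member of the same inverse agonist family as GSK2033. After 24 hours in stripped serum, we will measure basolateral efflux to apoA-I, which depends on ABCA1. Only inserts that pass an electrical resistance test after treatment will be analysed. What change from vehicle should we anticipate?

Review: Leaky monolayers are the familiar hazard in this assay, and the resistance criterion deals with them. My concern is that the model's defining property has been inferred from family membership. Related ligands can occupy the same receptor and still send a gene in opposite directions, probably because each stabilises a different set of coregulator contacts. Resemblance therefore says more about the target than about the outcome.

If BE1218 induces ABCA1 here, efflux could increase. The authors would have built a model of enhanced export, and might explain the result as compensation for an inhibition that never took place.

There is a concrete reason to suspect this. GSK2033 and SR9238 suppress an ABCA1 reporter in astrocytoma cells, but BE1218, with the same published designation, partially activates it. It also recruits the coactivator SRC1, with a strong preference for LXRβ. These observations disagree with earlier reports and do not settle what intestinal cells will do, so the proposal cannot yet promise a direction.

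I request concentration-response curves for all three in differentiated monolayers, starting at or below 1 µM, with vehicle, T0901317 and a viability measurement. Express ABCA1 mRNA as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Treat LXRβ recruitment data as corroboration only, and build the model on a ligand whose value is clearly negative at the intended dose.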